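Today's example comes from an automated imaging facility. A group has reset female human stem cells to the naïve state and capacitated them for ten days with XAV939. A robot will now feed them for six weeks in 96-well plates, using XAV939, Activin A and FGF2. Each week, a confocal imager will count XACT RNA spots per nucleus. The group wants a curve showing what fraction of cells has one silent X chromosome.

A newly silenced X can keep transcribing XACT, so two spots need not mean two active chromosomes. Have the imager record XIST and H3K27me3 too. Overlapping domains mark an inactive X, while losing both, with two XACT spots, marks erosion of silencing.

Above all, load the robot with E8. Their mixture continues Wnt inhibition, yet XIST can vanish in it within two months, whereas E8 largely preserves it over that span. Nobody knows why, and the evidence is thin, so they should image at baseline, three weeks and harvest, and finish early if possible.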